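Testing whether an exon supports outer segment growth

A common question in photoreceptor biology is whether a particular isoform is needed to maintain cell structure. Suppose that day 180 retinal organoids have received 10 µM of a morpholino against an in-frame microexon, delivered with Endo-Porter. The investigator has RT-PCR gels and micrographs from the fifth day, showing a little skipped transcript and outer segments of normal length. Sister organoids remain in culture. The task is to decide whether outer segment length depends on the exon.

Most people would first raise the concentration and image again a few days later. Yet toxicity tends to increase from about 25 µM, and injured photoreceptors can lose outer segments regardless of splicing. Calling the exon dispensable is equally unsafe, since most transcripts still contain it.

The essential step is to phenotype late. Skipping in mature organoids can build throughout the first month, to around a third after one dose or above half with weekly doses, and structural changes may take that long to emerge. Run both regimens at 10 µM with age-matched oligo controls. Follow skipping weekly as 100 × skipped / (skipped + full-length), monitor lactate dehydrogenase release, and measure outer segments at four weeks or later. This timing is not established for exons in general, so verify substantial skipping before interpreting a normal appearance.

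Measure total transcript and protein as well. Even an in-frame skip can reduce protein while leaving mRNA abundance intact. Assigning any shortening to the exon itself therefore requires comparison with a knockdown of all isoforms.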